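A hasty reader, seeing that deleting Atf4 changes nothing in a certain mouse line, would call the gene dispensable. In fact, the DNA inserted to allow deletion disrupts splicing, so the control mice already lack the protein. Any comparison can fail this way when preparing the control produces the change under investigation.

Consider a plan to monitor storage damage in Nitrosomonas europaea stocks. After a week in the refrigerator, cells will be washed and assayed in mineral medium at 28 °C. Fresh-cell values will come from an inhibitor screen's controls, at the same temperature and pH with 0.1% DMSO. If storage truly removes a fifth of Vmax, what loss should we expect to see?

The screen's controls correspond to the undeleted mice, and the solvent to the insertion. If it has already lowered the benchmark, the loss will look smaller than a fifth, or even become a gain, and damaged stocks will pass inspection.

Unlike the splicing defect, this effect is partial, unexplained and inconsistent between laboratories. DMSO at 0.1% can take roughly 10% to a third off both apparent Km and Vmax without altering growth, with Nitrosospira multiformis apparently the more sensitive species. No fixed correction is justified. Check by running saturating curves on about four fresh cultures, each split with and without DMSO, and make the solvent-free values the storage benchmark.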